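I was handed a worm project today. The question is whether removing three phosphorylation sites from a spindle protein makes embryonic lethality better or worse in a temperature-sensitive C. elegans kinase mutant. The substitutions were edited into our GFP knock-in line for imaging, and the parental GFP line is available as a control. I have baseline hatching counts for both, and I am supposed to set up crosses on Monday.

A quick cross could have me reporting enhancement when the substitutions alone would suppress. GFP might disturb only the mutant protein, so a healthy parental line cannot reassure me. Yeast net1-6cdk reportedly switches from suppressing mitotic exit mutants to worsening them when tagged, although that is just one allele, with partly unpublished support.

I will first edit the three sites into untagged worms, sequence the whole gene, and cross that line. Scoring hatching in the kinase background with both alleles, each with and without GFP, will show whether the fusion matters here.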